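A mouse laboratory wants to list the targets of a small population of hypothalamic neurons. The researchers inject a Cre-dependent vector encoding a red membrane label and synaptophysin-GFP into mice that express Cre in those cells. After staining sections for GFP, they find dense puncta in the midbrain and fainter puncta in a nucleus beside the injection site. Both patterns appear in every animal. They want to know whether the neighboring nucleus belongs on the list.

Start from the ways a green punctum can arise. It can come from the intended cells, from reporter expressed without Cre, or from tissue and staining background. At any location, measured signal = Cre-dependent signal + Cre-independent expression + staining background.

Only the first term identifies a target. A more selective Cre line does not remove the second, and additional mice reproduce it because they receive the same vector. Omitting the primary antibody cannot measure it either, since unwanted GFP is real antigen. Removing Cre alone leaves exactly the two terms you need to estimate.

1. Inject Cre-negative littermates with the same lot and dose at the same coordinates, and wait equally long.
2. Stain and image both groups together with identical settings.
3. Set a threshold for each region from the variation among control animals.
4. Accept puncta that clearly exceed it and follow the intended cells' axons in single optical sections.

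Leak varies among preparations and may be negligible in this one. Until it is measured, list the neighboring nucleus as unconfirmed rather than excluded.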